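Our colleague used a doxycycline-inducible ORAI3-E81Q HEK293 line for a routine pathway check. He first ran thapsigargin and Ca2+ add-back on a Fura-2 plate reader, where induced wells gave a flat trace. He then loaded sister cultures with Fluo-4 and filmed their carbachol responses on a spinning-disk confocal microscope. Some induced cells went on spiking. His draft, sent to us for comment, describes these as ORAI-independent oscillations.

That description needs a zero-entry control on the confocal microscope. The plate reader shows only that average entry fell below its detection limit. Pore mutants can achieve this while inhibiting oscillations only partly, apparently because very little influx is needed to replenish stores. Changing the instrument or using inducible expression does not close that gap.

He should film uninduced, induced and ORAI triple-knockout cells in one session, in 2 mM Ca2+, at a carbachol dose that makes most uninduced cells oscillate. Gd3+-treated cells can serve as the reference if knockouts are unavailable. He should then apply 5 µM Gd3+ to induced cells that express the mutant and are still spiking. For each coverslip, he should report oscillating, plateau and nonresponding fractions, together with frequency among oscillators.

If Gd3+ stops the spikes and the reference cells run down, the draft should say that inhibition was partial and residual entry probably sustained the response. That entry would still be inferred. Independence becomes worth pursuing only if spiking also persists under zero-entry conditions.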